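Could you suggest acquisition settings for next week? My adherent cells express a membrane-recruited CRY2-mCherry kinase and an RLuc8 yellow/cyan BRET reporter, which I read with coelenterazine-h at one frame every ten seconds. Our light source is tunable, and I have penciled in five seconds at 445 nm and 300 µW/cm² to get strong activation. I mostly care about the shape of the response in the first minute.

Change the stimulus to a single 100 ms pulse at 490 nm, with the bandwidth tight enough to keep out 440 nm. Your proposed exposure delivers 1.5 mJ/cm², which near 440 nm can temporarily suppress RLuc8/coelenterazine-h emission. Cyan suffers more than yellow, so you could get a convincing ratio increase without any kinase activity. Recovery takes up to about two minutes, so all six frames you care about are at risk.

Pick fields using mCherry to leave CRY2 unactivated. Try about 55 µW/cm², then adjust to the lowest dose that consistently brings the red signal to the membrane.

Next, apply that pulse to reporter cells without CRY2, with substrate added. You want an unchanged ratio. Please run this even if you have a dark control, since only illuminated cells reveal the effect, and experience beyond HeLa cells is thin.

Finally, look at each channel. A quick cyan dip that rebounds deserves suspicion, but real BRET increases lower cyan too, so trust the reporter-only dish to tell them apart.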